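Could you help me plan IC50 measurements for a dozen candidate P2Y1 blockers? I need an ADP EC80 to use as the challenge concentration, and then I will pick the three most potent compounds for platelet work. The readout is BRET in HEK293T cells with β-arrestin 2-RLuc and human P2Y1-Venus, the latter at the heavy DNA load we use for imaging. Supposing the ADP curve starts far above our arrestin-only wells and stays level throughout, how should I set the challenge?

That curve cannot supply an EC80. Abundant P2Y1 recruits arrestin beforehand, hiding the ADP response, so first lower the receptor plasmid. Keeping arrestin fixed, compare your current load with 10-fold and 100-fold less, plus arrestin alone. Read each 15 minutes after vehicle, 10 µM ADP or 10 µM of the inverse agonist MRS2179. Expect MRS2179 to reduce the high baseline, and ADP to raise BRET with less receptor. Choose the load with the clearest reproducible rise, determine the EC80 there, and test all twelve blockers at that load.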